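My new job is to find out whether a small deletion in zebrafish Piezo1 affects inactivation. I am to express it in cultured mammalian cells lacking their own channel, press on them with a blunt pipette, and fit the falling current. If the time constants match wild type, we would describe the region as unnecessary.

Matching time constants wouldn't justify that. With mouse wedge deletions in Neuro2a cells, poking can hide defects that pressure clamp exposes. Findings vary by lab, and mine is a fish channel, so I need to check. I'll give wild type, the deletion and a known slow mutant both indentation and 500 ms suction steps, scoring time constant and fraction remaining at one shared time. Provided the slow control registers, a defect seen only with suction means keeping pressure clamp. I'll write "unnecessary" only if suction decay and availability after a conditioning pulse both match wild type.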